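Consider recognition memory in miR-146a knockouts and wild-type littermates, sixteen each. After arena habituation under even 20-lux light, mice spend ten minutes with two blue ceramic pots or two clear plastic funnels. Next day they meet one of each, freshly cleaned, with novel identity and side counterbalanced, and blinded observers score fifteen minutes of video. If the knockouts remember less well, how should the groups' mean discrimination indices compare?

The discrimination index is novel-object time minus familiar-object time, divided by their sum. A mouse that remembers yesterday's object should favour the new one, while a mouse that has forgotten should score around zero on average.

The main concern is that novelty wears off during a fifteen-minute test, which is longer than the original training. As a rough illustration, a wild type might spend 20 seconds on the novel object and 10 on the familiar one in the first five minutes, giving 0.33, against 16 and 14 seconds, or 0.07, for a knockout. If each then adds 15 seconds per object, the indices fall to 0.17 and 0.03. The gap narrows but keeps its direction. Erasing it would take a great deal of indiscriminate late exploration, whereas exploration normally declines as mice habituate. The first five minutes can also be scored separately from the same videos.

Pots and funnels may differ in appeal as well, since they differ in visibility, texture and ease of climbing. Counterbalancing makes that bias raise the index in half of each group and lower it in the rest. It would hide memory only if one object nearly monopolised exploration, and a moderate preference mainly adds scatter.

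The knockouts should therefore have the lower mean discrimination index. Wild types should be positive, and knockouts closer to zero, reaching about zero if they retain no usable memory at 24 hours.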